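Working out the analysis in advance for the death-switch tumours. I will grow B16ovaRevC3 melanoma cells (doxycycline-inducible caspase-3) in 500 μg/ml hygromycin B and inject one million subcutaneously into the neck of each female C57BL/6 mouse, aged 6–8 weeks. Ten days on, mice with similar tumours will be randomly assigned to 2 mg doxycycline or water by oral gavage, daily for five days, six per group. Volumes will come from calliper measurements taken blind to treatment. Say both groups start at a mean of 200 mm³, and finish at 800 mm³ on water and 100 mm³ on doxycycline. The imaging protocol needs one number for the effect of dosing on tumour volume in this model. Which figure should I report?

Your numbers allow several summaries, so the choice depends on the comparison you need. The fall from 200 to 100 mm³ is a 50% regression, but that omits the growth that dosing prevented. The randomised water group tells you what would have happened otherwise, and equal starting means make the final volumes directly comparable.

One concern is that doxycycline can slow tumour growth independently of the switch, for example by inhibiting mitochondrial translation. Your dose is roughly 100 mg/kg, so some contribution is possible, although it is unlikely to turn fourfold growth into regression in five days. More importantly, you are asking for the effect of dosing in this model, which includes any such contribution. You would need doxycycline-treated tumours lacking the switch only to attribute the entire effect to caspase-3.

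Callipers also include skin, oedema and dead tissue, and small neck tumours are awkward to measure. However, even a 50 mm³ error in the treated mean would shift the result by only about six percentage points, so this does not threaten a 700 mm³ difference.

Report an 87.5% lower mean tumour volume than in water controls after five days of dosing, calculated as 100 × (1 − 100/800). State that definition alongside the figure, so that nobody reads it as shrinkage from baseline or as the percentage of cells killed.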